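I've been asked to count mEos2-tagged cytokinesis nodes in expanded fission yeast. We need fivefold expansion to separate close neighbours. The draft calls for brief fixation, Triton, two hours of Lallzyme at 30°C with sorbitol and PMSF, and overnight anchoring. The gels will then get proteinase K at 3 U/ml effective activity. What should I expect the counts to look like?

Two treatments here can cut protein, though only one is meant to, and that one has no margin. Where an accidental activity overlaps with a deliberately sparing treatment, shutting it off can turn just enough into too little.

The accidental activity belongs to Lallzyme, whose trace protease appears to start the homogenization that proteinase K finishes. That explanation is inferred, but with PMSF and this dose I should expect cells that are unexpanded, distorted or only two to three times larger. Close nodes would merge, so I would count too few and might mistake the merged spots for large nodes. Dividing distances by the gel's expansion factor would also make the whole band seem too narrow.

I'll strike PMSF from the draft. It is presumably there for the sake of mEos2, but there are better ways to keep the signal. I'll omit the early Triton, which possibly lets the protease reach the tag, and polymerize with 0.05% fresh glutathione, going no higher because more only softens the gel. Before counting, I'll verify fivefold increases in both cell width and nuclear diameter.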